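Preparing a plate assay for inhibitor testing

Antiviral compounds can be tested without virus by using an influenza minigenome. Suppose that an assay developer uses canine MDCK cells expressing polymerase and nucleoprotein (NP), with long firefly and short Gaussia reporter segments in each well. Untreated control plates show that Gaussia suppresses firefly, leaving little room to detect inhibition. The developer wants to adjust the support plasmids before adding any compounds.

Detecting inhibition requires enough light, which a favourable ratio cannot guarantee. More polymerase without more NP may weaken the long reporter while improving its normalised ratio to the short one, because its single-reporter reference falls too.

The developer should compare the starting mix with raised NP, raised polymerase and both raised proportionally, at equal total DNA, testing reporters singly and jointly. A useful mix increases raw firefly in joint wells. Raising both is the most promising choice, but the evidence comes from one human cell system and needs checking in replicated MDCK pilots.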